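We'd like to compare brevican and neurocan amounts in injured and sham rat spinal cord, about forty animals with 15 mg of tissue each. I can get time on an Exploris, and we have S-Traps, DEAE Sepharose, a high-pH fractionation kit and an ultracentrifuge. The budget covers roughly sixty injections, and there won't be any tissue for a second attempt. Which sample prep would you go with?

I'd use whole-tissue SDS lysis, S-Trap digestion and one DIA injection per animal. Brevican and neurocan are abundant enough in cord to measure directly. DEAE or ultracentrifugation could recover them differently from injured and sham tissue, and fractionation would exceed your budget. The high-salt DEAE fraction selects for glycosaminoglycan chains, so cleaved fragments without them may be left behind, making more cleavage look like less protein.

1. Randomise injured and sham samples across prep batches and run order.
2. Homogenise each in 300 µL of 5% SDS, 50 mM TEAB, heat at 95 °C for five minutes, sonicate and clarify.
3. Take 50 µg by BCA and freeze the remaining lysate and pellet as your second attempt.
4. Reduce, alkylate, load onto S-Traps and digest overnight with 1:20 trypsin. A 1:1 chloroform/methanol wash before the usual washes helps remove myelin lipid.
5. Run about 500 ng on a 60 to 90 minute nanoflow gradient.

Pilot this on small injured and sham lysate pools first. Allow six injections for that, forty for animals, eight for pooled QCs and six for repeats. If either protein gives fewer than three clean peptides, switch to PRM. Chondroitinase ABC is optional, since plenty of peptides lie away from the chains.

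Compare N- and C-terminal peptides before averaging, because injury changes the cleavage of both proteins.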